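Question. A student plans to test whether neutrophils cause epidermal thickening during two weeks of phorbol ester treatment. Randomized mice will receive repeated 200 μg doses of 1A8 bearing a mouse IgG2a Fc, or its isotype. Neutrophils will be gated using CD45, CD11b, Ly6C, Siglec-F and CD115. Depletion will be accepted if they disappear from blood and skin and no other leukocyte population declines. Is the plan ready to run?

Model answer. The familiar objection, that injected antibody hides Ly6G and makes surviving neutrophils invisible, does not apply because the gates never use Ly6G.

The weakness lies in an acceptance rule that looks in only one direction. An intervention can lose its specificity by adding something as easily as by destroying something. If the addition influences the same outcome as the target, two changes are confounded while the quality check reports success.

In this model, murinized 1A8 can remove essentially all neutrophils while monocytes accumulate in blood and skin, which the student's rule would pass. The cause is unknown, and an effect on thickening is unproven. Nevertheless, unchanged thickness might mean that monocytes had substituted for neutrophils, and altered thickness might be the monocytes' doing.

The plan is ready only once it requires that monocytes neither rise nor fall materially. Count both populations per microliter at baseline, 24 hours after each dose and just before the next, and per ear at the endpoint, taking monocytes as CD115-positive in blood and Ly6C-high in skin. Percentages will not serve, because removing neutrophils inflates every other share. Report depleted-to-control ratios with confidence intervals. If monocytes rise, repeat with a regimen such as rat 1A8, against its own inflamed isotype group. Interpret thickness only after confirming that this weaker antibody substantially reduces tissue neutrophils and leaves monocytes unchanged.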